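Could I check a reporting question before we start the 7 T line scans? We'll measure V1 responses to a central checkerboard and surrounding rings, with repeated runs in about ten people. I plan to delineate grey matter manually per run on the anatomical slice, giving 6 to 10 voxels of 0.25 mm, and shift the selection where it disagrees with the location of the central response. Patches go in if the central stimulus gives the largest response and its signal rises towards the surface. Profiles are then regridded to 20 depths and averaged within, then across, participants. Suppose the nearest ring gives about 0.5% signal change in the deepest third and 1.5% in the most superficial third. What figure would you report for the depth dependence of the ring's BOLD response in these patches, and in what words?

The arithmetic is 1.5% divided by 0.5%, a ratio of 3 and a difference of 1 percentage point. What matters is whether the processing could manufacture that gradient, and how much the wording claims.

Shifting the grey matter selection after viewing responses could favour an expected profile. However, the shift follows the central response, while the reported quantity comes from the ring. A one-voxel adjustment moves the boundaries by 0.25 mm in a ribbon 1.5 to 2.5 mm thick. That could relocate a narrow peak or alter the ratio moderately, particularly by admitting surface signal, but is unlikely to create a threefold difference between the outer thirds of an otherwise flat profile. Repeating the calculation with unshifted boundaries would show its size.

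Requiring the central response to rise towards the surface also favours patches with a strong venous gradient, which the ring response will share. This would matter for a claim about V1 generally, or about neural activity in particular layers. The quantity requested is the BOLD response in these patches, however, and venous contributions are part of that response. The criterion therefore needs stating, but does not invalidate the figure.

Regridding to 20 depths adds no resolution, but each third contains roughly two or three acquired voxels, which is adequate for this coarse comparison.

The figure to report is about threefold. Suitable wording would be: "In patches selected for a dominant central response that increased towards the surface, the BOLD response to the nearest ring rose from about 0.5% in the deepest third of grey matter to about 1.5% in the most superficial third, an approximately threefold increase (1 percentage point). These values are uncorrected for venous drainage and do not measure the laminar distribution of neural activity."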